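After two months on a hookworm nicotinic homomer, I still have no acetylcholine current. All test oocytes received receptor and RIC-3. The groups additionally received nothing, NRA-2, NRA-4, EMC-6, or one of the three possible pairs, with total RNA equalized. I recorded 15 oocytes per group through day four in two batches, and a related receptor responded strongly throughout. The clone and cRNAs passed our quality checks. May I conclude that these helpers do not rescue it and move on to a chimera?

Yes, that conclusion is sound for the conditions you tested. A negative screen deserves suspicion when the candidates were only injected as a pool, since one helper can mask the benefit of another. Each of yours had its own group with RIC-3, so that explanation does not apply. You also covered the pairs, allowed enough time and showed that the oocytes could express a receptor.

Go ahead and replace the large intracellular loop with the one from your working relative. Inject 12.5 ng of each cRNA in 50 nL and test with 100 µM acetylcholine through at least day three. Carry over your baseline and single-helper groups, because the chimera may respond to a helper that did nothing measurable for its parent.

Build the reciprocal chimera too, and compare its agonist responses with those of the working relative. That will indicate how much the loop itself changes the pharmacology. Support for this swap comes from few receptors, so it may fail, and any EC50 you obtain will only approximate that of the native receptor.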